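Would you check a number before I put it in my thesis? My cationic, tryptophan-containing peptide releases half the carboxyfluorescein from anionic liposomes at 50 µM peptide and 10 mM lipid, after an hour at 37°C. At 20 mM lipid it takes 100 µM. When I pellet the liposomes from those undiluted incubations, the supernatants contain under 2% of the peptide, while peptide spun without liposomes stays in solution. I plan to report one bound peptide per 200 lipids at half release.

A hasty verdict would reject your number just because it came from leakage, and send you off to collect spectra you do not need.

Leakage misleads when it is used to infer how peptide divides between water and membrane. The resulting partition coefficient is only apparent and may exceed a tryptophan-derived one severalfold. Where much of the peptide could be free, as often happens at micromolar lipid, you would resolve tryptophan spectra into free and bound bands.

Your supernatants settle that question. Almost nothing is free under the actual incubation conditions, and the lipid-free control argues against the peptide simply precipitating.

Go ahead with the ordinary calculation. Bound peptide per lipid is x = (P − F)/L, where P is total peptide, F is free peptide and L is lipid. With F negligible, x is 50 µM divided by 10,000 µM, or 0.005. Your second condition gives the same answer. Report one per 200 total lipids, state the concentrations, and note that neglecting free peptide changes the value by less than about 2%.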